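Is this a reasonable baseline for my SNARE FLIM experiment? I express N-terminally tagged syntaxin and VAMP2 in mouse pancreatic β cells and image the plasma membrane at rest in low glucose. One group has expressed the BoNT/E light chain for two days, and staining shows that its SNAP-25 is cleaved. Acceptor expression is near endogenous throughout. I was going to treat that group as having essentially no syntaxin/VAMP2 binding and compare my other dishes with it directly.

Yes, that is reasonable for your cells.

The case where this kind of baseline fails is the presynaptic bouton. There, cutting one SNARE clears the post-fusion complexes but leaves the other two associated, at roughly 10–15% bound. The active zone probably promotes those pairs, and calling them zero discards real binding.

You are imaging resting β cells, which lack that kind of active zone and have no appreciable preassembled pool involving VAMP2. Their binding to VAMP2 is under about 2% even with SNAP-25 intact. There is therefore no sizeable pool to persist after cleavage, and you should not add a neuronal offset.

Carry on as planned. Fit the donor decay with two exponentials, account for incomplete decay between pulses, and divide the fast amplitude by the total to get the bound fraction. Compare dishes at matched acceptor levels, and include the customary donor-only sample to establish the fitting floor. Expect untreated resting cells to sit near that floor too, so a tiny difference between groups does not mean that cleavage failed.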